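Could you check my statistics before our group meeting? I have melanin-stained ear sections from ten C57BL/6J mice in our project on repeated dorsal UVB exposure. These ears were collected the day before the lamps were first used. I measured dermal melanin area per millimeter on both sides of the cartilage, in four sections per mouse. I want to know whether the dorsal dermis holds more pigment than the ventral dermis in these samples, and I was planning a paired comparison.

Your paired comparison is the right analysis. Comparing faces becomes misleading when one has been irradiated repeatedly and the other is taken to represent untreated skin. Dermal melanin on the shaded side can then sink below normal and make the response look too large. Your ears were collected before any exposure, so UVB cannot have altered either side, and the natural difference between them is exactly what you want to measure.

Average the four sections to obtain one dorsal and one ventral value for each mouse. Subtract ventral from dorsal, and plot the ten differences. If they show no strong skew or outliers, run a paired t test. Report the mean difference with its 95% confidence interval, which is the mean plus or minus 2.26 standard errors for ten animals. If you prefer a fold difference, analyze the logarithms of the dorsal-to-ventral ratios and transform back.

Confirm that the sections were oriented correctly and thresholded alike, then present the result as the baseline difference between faces. This question requires no additional animals.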